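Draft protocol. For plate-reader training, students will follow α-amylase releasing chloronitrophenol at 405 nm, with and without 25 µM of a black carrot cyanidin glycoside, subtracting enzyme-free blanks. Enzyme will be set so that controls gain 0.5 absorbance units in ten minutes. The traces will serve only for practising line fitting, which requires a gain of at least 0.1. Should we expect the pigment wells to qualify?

Comments. The pigment's own colour might swamp the reading, but 25 µM is below the roughly 50 µM limit.

These wells do measure product alongside a sample that could alter its signal, which blanks without product cannot correct. Black carrot preparations can inflate apparent release and so disguise inhibition, possibly through co-purified compounds. Labs' findings conflict, and anyone ranking potency should check a null calorimetrically.

To mislead, however, the extra signal has to be interpreted as enzyme activity, and you need only a line to fit. The expected 10–25% inhibition would leave a gain of around 0.4, and masking would raise it. The wells should qualify either way, so proceed.

1. Equilibrate the pigment at assay pH for an hour.
2. Start the reactions and read for ten minutes.
3. Subtract the blanks and have students fit the slopes.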